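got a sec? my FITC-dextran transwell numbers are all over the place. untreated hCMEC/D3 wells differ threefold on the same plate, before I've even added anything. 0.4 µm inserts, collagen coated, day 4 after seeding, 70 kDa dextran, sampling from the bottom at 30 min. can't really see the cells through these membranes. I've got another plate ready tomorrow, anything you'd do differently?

My best bet is patchy or damaged monolayers. Day 4 is early for hCMEC/D3, and a few gaps can dominate 70 kDa flux. I'd check tomorrow's plate before committing it, and work through these in order.

1. Check coverage. Fix one or two inserts in 4% PFA for 15 minutes, permeabilize, stain with phalloidin and DAPI, then cut out the membranes and mount them cells up. If you still have today's, compare the leakiest with the tightest. Scattered gaps mean feeding the rest and waiting until day 6 or 7.

2. Look for handling damage, which shows as scrapes or a bare patch where the tip goes. Skip the aspirator, leave a little liquid behind, and add warm medium down the wall.

3. If the monolayers look intact, suspect fluid levels and sampling. Match the heights inside and out, typically 0.5 and 1.5 mL for 12-well Transwells or 0.1 and 0.6 mL for 24-well. Load the dextran with the inserts in a spare plate, then move them into fresh wells at timed intervals, since one stray drip can swamp the signal. Mix the bottom well before sampling.

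4. Compare today's raw readings with the blank. Very little 70 kDa crosses in 30 minutes, so you may be measuring noise. Try 1 mg/mL in phenol red-free medium, sample at 30, 60, 90 and 120 minutes, and use the slope, replacing and correcting for the volume removed. A high start with a normal slope suggests a spill, while a steep slope means a leak.

Include a coated, cell-free insert, which should be several times leakier, and use at least four inserts per condition. TEER is low in this line, so it will only flag gross failures.

If the spread persists, measure each insert's baseline slope before treatment and use it as its own control. For the next order, clear PET inserts will let you see the cells.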